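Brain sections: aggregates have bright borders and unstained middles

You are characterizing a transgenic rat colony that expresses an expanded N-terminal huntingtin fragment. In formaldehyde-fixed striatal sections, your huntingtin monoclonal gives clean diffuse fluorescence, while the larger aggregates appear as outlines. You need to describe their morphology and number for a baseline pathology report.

Possible cause: The outline may be specific to your clone. Another antibody can sometimes stain the same aggregate right through without any unmasking treatment. Going straight to retrieval could erase that informative difference.

What to do: Look up your epitope. Antibodies to the exon-1 C-terminus or the stretch between the proline repeats commonly mark borders. Double-label an unretrieved section with your border antibody and a pure proline-repeat antibody raised in another species. Run nontransgenic tissue in parallel, and try more than one repeat clone before accepting a negative. Overlay intensity traces through the centers, then tally aggregates from either channel as ringed, filled or unlabeled with each reagent.

What to report: If the added antibody stains the middle, a general barrier is unlikely, and you can describe regional differences in epitope availability. If nothing does, you cannot choose among masking, epitope loss and limited penetration. Without a second antibody, record only border detection and note its clone dependence.

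Limits: This guidance comes from cultured cells and one mouse model. Penetration could still matter in your rat sections.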